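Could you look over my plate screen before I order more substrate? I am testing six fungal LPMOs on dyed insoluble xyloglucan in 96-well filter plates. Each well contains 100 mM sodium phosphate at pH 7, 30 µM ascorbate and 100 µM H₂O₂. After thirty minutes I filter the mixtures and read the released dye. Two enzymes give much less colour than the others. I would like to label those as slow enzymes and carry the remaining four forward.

Keep all six for now. Phosphate can slow copper reduction about tenfold in some LPMOs and hasten their inactivation. One reading cannot distinguish either effect from slow cleavage.

1. Repeat in phosphate, MOPS and Bis-Tris at matched pH and temperature.
2. Rapidly quench wells at several times, diluting enzyme until the early slope is resolved. Compare slopes and final yields separately.
3. Where colour stops rising with peroxide remaining, add fresh enzyme. Renewed release indicates inactivation.
4. Vary ascorbate from 25 to 800 µM, then vary substrate separately. Each reduction supports roughly twenty cleavages, so slower reduction costs product only when re-reduction becomes limiting. Your scarce ascorbate and insoluble substrate make that plausible. A buffer gap that widens as either falls suggests it, although this pattern is inferred for phosphate from cyanide inhibition.

Treat high-ascorbate yields cautiously, because copper from damaged enzyme can generate extra peroxide. Evidence covers very few enzymes, and some barely respond, so test each candidate and apply no common correction. Then rank speed and lifetime separately, naming the buffer.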